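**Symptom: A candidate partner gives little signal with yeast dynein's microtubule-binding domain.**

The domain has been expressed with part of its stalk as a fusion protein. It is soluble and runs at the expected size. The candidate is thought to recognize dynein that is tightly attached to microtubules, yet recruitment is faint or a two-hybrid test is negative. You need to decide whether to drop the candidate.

**Remedy:** Check the residue boundaries, whatever the plasmid label says. Four residues switch the stalk's helix register, and Dyn1 3015–3309 behaves as the weak 89:82 form, which can partly hide interactions.

Retest with 3097–3220 joined directly to the coiled coil of seryl-tRNA synthetase. If the partner needs the stalk, use a 3019–3309 fusion (85:82) with a K3077C/A3250C disulfide, and omit reducing agents.

Measure microtubule affinity first. Expect a Kd near 1 µM for the graft and roughly ninefold higher for 3015–3309, although that ratio is uncertain.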